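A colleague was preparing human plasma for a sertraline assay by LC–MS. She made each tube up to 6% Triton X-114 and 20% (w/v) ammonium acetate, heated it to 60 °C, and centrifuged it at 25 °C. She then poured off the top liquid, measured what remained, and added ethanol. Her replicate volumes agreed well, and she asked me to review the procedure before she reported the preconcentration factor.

My review asked for one more step. At 20–30% ammonium acetate, the surfactant can settle between two aqueous layers, and pouring removes only the top one. Her measured volume may therefore include salty liquid, which would understate preconcentration equally well in every replicate. She should inspect a fresh tube, since layering depends on conditions. If it has three layers, she should decant, lower a microsyringe to the bottom, and slowly withdraw the liquid beneath the viscous band. Only then should she measure the extract and add ethanol.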